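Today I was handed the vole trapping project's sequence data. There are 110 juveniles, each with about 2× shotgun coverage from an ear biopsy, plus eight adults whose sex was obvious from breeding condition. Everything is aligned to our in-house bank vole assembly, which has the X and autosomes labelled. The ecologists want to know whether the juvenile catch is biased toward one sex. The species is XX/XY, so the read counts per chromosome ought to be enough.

The answer is a proportion, so my main worry is a rule that discards one sex more often than the other. Human thresholds for X-to-autosome coverage, above 0.80 for females and below 0.60 for males, could do exactly that. On an imperfect assembly both sexes may read low. Sheep on Oar_v4.0 sit at roughly 0.74 and 0.42 and need cutoffs nearer 0.65 and 0.50. A similar shift here would drop most females and give me a false male excess, however deeply we sequenced.

I don't know whether our assembly behaves that way, and sheep numbers won't settle it. The voles must supply their own cutoffs.

First I'll confirm that adults and juveniles went through the same filters. For each vole, I'll divide mapped reads by chromosome length, then divide the X figure by each autosome's figure in turn. The mean of these ratios is Rx. Their standard deviation over the square root of the autosome count gives the SE.

Next comes the plot, where I need to see two separate modes. If I do, k-means with k = 2 will locate them, and I'll treat the upper one as female even if it is nowhere near 1.0. If there is only one, I'll compare it with the adults, because k-means would split it regardless.

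I'll then place one line beneath the female cluster and another above the male cluster, keeping space between them. A female needs Rx − 1.96 × SE above the upper line. A male needs Rx + 1.96 × SE below the lower line. Anything else stays undetermined.

Before reporting, I'll verify that the cluster means differ about twofold and that the eight adults are called correctly. A tight knot of undetermined voles would send me back to my lines, whereas an isolated animal outside both clusters needs checking for mixed DNA or a chromosomal abnormality.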